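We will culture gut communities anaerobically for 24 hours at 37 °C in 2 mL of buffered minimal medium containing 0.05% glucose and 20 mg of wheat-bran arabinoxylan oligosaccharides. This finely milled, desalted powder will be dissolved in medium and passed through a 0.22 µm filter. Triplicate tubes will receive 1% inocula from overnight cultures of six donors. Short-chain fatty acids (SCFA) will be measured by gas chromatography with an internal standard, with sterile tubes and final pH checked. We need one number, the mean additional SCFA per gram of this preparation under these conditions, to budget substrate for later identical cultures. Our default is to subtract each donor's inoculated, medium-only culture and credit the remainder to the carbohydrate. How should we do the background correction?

The required number is the extra SCFA obtained by adding this preparation to these cultures. Subtracting a matched culture without it measures that directly, unless something makes the difference misleading for later use.

The obvious concern is that background fermentation changes when substrate is added. The glucose amounts to 1 mg per tube, against 20 mg of preparation, and should yield only about 10 µmol of SCFA. Carryover in a 1% inoculum is small and common to both tubes. More fundamentally, any stimulation or suppression of background fermentation is part of the effect of adding the preparation, and will recur in identical cultures.

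The powder might also supply something besides fermentable carbohydrate. Desalting should remove most free acids, and the sterile tubes provide a check on nonbiological SCFA. Residual protein or acetyl groups could contribute, which would matter for a claim about arabinoxylan itself, but they properly count towards a yield per gram of preparation. Filtration removes particles and resident microbes, and any material lost on the filter will be lost again later, provided the denominator is the mass weighed out.

Acidification could limit conversion, since complete fermentation might produce SCFA on the order of 100 mM. Final pH is already being checked, however, and the same limit would apply at the same dose, buffer and duration. It would only undermine extrapolation to different conditions, which is not proposed.

None of these calls for a different blank, so keep the default. For each donor, subtract the mean medium-only concentration from the mean supplemented concentration, multiply by 0.002 L and divide by 0.020 g. Average the six donor values, give the uncertainty across donors, and budget from that figure as net additional SCFA per gram of preparation.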